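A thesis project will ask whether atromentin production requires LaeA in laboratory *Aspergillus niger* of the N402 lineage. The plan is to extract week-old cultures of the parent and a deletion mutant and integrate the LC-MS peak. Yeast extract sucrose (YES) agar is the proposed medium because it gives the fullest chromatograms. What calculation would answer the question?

This mutant still makes atromentin on YES but makes little or none on Czapek yeast autolysate (CYA) agar. The cause is unknown. Write each medium's result as R = mean mutant area / mean parent area. A loss drives R toward zero, which happens on CYA, whereas the surviving YES peak can suggest independence. Pooling media would blur that difference, so each needs its own R. Liquid nitrate minimal medium misses atromentin and serves only for other compounds. Base the test on triplicate CYA cultures, add YES where possible, and state dependence medium by medium.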